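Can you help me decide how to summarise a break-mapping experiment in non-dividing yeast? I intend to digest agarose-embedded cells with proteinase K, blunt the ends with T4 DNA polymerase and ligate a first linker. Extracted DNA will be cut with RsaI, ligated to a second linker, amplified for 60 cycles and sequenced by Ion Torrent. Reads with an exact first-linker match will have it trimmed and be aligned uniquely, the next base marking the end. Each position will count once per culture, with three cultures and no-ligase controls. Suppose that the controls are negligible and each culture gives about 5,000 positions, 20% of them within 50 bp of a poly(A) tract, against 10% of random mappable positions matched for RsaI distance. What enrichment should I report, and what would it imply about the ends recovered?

I'll follow one end through. It is exposed in agarose, blunted, tagged, cut away by RsaI, amplified and read. Blunting fills in or removes an overhang, usually moving the coordinate only slightly against a 50 bp window. Recovery then depends on fragment length and mappability, both of which the background accounts for.

My main worry is that sixty cycles and Ion Torrent's homopolymer errors could corrupt the junction. The exact linker match discards most damaged junctions, and a surviving slip would typically move an end by a base or two, rarely changing its category. Slips could also split one end into several counted positions. But with 4,000 positions away from tracts, I'd expect about 440 nearby without enrichment, against 1,000 observed. Over half would have to be spurious, although this error mainly affects ends lying directly in a homopolymer. That seems unlikely, and merging positions within a few bases would check it cheaply.

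Next I ask what gets left behind. Fragments containing long poly(A) runs tend to amplify and align poorly, which would more likely understate the enrichment. Counting positions once also limits the influence of PCR jackpots.

I would report a twofold enrichment, 20% against 10%, giving each culture's value and the tract definition. It implies that recovered, ligatable ends preferentially lie near poly(A) tracts, with about 500 more positions per culture than expected, although 80% lie elsewhere. It describes where ends occur, without establishing how often each site breaks or whether every end arose in the living cell.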